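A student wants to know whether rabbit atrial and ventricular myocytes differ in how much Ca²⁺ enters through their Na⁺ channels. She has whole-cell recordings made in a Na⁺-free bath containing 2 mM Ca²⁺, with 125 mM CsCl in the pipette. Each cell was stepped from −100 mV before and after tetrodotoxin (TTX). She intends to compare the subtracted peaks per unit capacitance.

**1. What do her subtracted traces measure?**

They measure Ca²⁺ influx plus any opposing Cs⁺ efflux. Cs⁺ slightly permeates Na⁺ channels, and TTX stops both flows. Because internal Cs⁺ is so abundant, it can shrink, cancel or outweigh the inward signal.

**2. How should she make the comparison?**

She should record again with impermeant N-methyl-D-glucamine (NMDG⁺) replacing Cs⁺. The pipette needs 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, adjusted to pH 7.3 with HCl. Neither pipette nor bath should contain Cs⁺, K⁺ or Na⁺. From −100 mV, she steps to voltages between −90 and −25 mV, subtracts records taken in at least 10 µM TTX, and divides by capacitance. She then compares complete current–voltage curves obtained in identical solutions.

**3. How can she tell that it worked?**

Evidence for unmasking comes from limited mouse work, so she should examine each rabbit cell before averaging. The inward current should vanish on holding at −50 mV. Any outward difference current calls for longer dialysis and a check for drift.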